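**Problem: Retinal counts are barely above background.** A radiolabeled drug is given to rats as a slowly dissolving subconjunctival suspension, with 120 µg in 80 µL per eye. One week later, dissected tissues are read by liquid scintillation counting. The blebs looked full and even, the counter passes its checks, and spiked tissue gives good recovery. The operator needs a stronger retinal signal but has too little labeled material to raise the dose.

**Likely contributor:** The dose may be spread through too much fluid. Diluting further to cover more sclera is likely to make matters worse, possibly because a wider depot loses more drug to conjunctival blood and lymph. Large blebs may also reflux.

**Remedy:**

1. Concentrate the same dose into the smallest reproducible injection. This is the main correction. The lower bound is dose/(drug fraction of solids × highest injectable solids concentration). With a fraction of 0.5 and a limit of 60 mg/mL, 120 µg fits in 4 µL.

2. Count test shots dispensed into vials. Settled particles and needle dead space can consume much of so small a dose.

3. Deposit the suspension toward the back of the eye, noting any leakage.

4. Run 4 µL beside 80 µL, matching radioactivity, drug mass and excipient masses so that only saline differs. A working expectation is 3 to 20 times more retinal drug with the smaller injection.

5. Use about 1 + 16(s/ln R)² rats per group, where s is the pilot standard deviation of natural-log concentrations and R is the fold difference. For s = 0.9 and R = 3, twelve give roughly 80% power at two-sided 5% significance.

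6. Choose a counting time that can quantify the 80 µL samples. Use chromatography to distinguish parent drug and active metabolites from other labeled material. For melanin binders, use pigmented rats and count the retina separately from the choroid and pigment epithelium.

7. Count excised injection sites immediately after dosing and at later times. Label missing from the outset suggests leakage or short dosing. Label that disappears more quickly suggests faster clearance.

**Limits:** Support for this fix is narrow and its mechanism is unconfirmed, so keep the side-by-side check. It may not apply to dissolved drug, polymer-controlled release, early peaks or other routes.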